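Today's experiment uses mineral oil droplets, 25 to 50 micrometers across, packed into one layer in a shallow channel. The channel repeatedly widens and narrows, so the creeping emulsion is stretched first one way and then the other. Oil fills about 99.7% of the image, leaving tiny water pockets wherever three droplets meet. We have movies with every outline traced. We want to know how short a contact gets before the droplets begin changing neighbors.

First, measure where contacts begin to collapse. Track many, recording flat length, the width of the water junctions, and the distance between junction centers. That distance, at the onset of rapid shortening, is your threshold ℓ. Repeat at different frame rates and shear rates to see whether it holds.

Why bother? The textbook lets junctions approach until they touch, giving ℓ = α√((1−φ)/ρ), where φ is packing fraction, ρ counts droplets per area, and α ≈ 2.0. Yet a slowly driven contact can vanish suddenly with roughly a junction width still flat, even between droplets that do not adhere. Expect α nearer twice the textbook value. Otherwise your simulated emulsion may yield too late.

Second, measure φ at the equatorial plane in each movie. Packing strongly affects yielding, and mixtures with large adhesion differences can compact between cycles.

Third, triangulate the droplet centers. Assign each triangle a tensor Q along its long axis, of magnitude ln(aspect ratio)/2, and average by area.

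Fourth, find the reversible fraction, f = (dQxx/dt)/Vxx, where Vxx is the pure shear rate. Take the derivative following the flow, and average top and bottom over time before dividing.

Fifth, define q = sign(Vxx)Qxx and fit f = 1 − 0.5 exp[(q−Q*)/λ]. This gives the yield elongation Q* and transition width λ. Integrating dQxx/dt = fVxx should recover your measured shapes.

Sixth, run quasistatic vertex simulations at several cutoffs, matching size spread and strain amplitude. Choose α to reproduce Q*(φ), and compare with your tracked contacts.

These simulations become unreliable beyond ℓ√ρ ≈ 0.3, so for φ between roughly 0.97 and 0.995, rely on imaging. Skip the yielding analysis if shear outruns droplet relaxation. Finally, the evidence is narrow, the mechanism is unknown, and α depends on the model. Calibrate afresh for foams, tissues or another confinement.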